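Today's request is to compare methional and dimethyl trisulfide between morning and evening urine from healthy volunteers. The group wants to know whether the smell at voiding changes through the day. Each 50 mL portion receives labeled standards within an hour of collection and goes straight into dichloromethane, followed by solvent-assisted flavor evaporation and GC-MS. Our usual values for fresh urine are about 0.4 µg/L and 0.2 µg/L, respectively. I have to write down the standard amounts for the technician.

A hurried decision to add extra label for these two compounds would overspike the samples and could push them below the bottom of the curve. I do remember that both can increase tenfold or more, despite lacking an obvious conjugation site. That happens when urine is incubated with Helix pomatia glucuronidase/sulfatase, and such digests need their own stronger mixture.

These portions go from collection to solvent with no enzyme step. Our fresh-urine values already describe the material being extracted, so the ordinary calculation of concentration times volume is right.

For methional, 0.4 ng/mL × 50 mL gives 20 ng of label. For dimethyl trisulfide, 0.2 ng/mL × 50 mL gives 10 ng. One mixture will serve both collection times. I'll ask for 30 minutes of stirring with solvent and our normal calibration, spanning analyte-to-standard ratios of 1:5 to 5:1.

As always, I'll look at the first few donors to see that the ratios sit reasonably near 1:1, and repeat any outside the range with an adjusted spike. Then I'll normalize to creatinine and compare morning with evening within each person.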